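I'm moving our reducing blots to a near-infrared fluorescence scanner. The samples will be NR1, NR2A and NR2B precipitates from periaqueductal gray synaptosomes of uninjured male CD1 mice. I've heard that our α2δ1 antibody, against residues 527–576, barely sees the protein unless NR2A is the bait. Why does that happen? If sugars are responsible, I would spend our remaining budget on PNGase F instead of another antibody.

The cause has not been established. Sugars might cover the epitope in the NR1- and NR2B-bound pools, or the antibody might be less sensitive, with only NR2A bringing down enough protein to register. PNGase F shrinks α2 from about 150 to 100 kDa, but has not been shown to recover the missing signal.

The α2 N-terminal antibody detects the association with all three subunits under either explanation, so buy that one, Sigma C5105. Pair it with a suitable fluorescent secondary, probe every precipitate, and score the band near 150 kDa against control IgG.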